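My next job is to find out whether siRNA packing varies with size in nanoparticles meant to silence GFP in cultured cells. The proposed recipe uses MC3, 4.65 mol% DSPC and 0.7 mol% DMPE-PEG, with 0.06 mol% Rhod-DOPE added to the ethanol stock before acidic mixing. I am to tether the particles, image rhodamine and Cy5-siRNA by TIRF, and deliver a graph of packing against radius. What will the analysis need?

The Rhod-DOPE goes in before the particles form, so I can't take for granted that it marks their shell. In MC3 particles carrying mRNA, dye added this way scales with volume, and cargo over rhodamine stays nearly constant with size. Reading it as area would turn a twofold radius difference into about 2.8-fold and make evenly packed large particles seem underfilled.

That scaling isn't established for siRNA, so volume will be my starting model, with a check built in.

First, I'll subtract background and correct both channels for bleed-through and evanescent decay.

Second, I'll use Cy5 to separate out cargo-poor particles. With mRNA, these remain fairly bright in rhodamine, so I won't accept a rhodamine spot as proof of loading.

Third, I'll plot log rhodamine against log Cy5. If loading is uniform, a volume label gives a slope near 1 and a surface label about 2/3.

Fourth, because uniform loading is the very thing in question, I need an independent radius. I'll record scattering from tethered particles across 0–30% w/v iodixanol, normalize to silica beads of 75 nm radius, and fit a Rayleigh–Gans–Debye model. Log rhodamine against log radius should have a slope near 3 if the dye reports volume, or near 2 if it reports area.

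Fifth, if the project needs a surface signal, I'll begin with 0.35 mol% Atto-488-DMPE-PEG in place of half the DMPE-PEG. It reports area in the mRNA formulation, and I can verify it against scattering radii too.

If rhodamine's exponent is far from 3, I'll take radii and volumes directly from scattering. If it is close to 3, I'll deliver Cy5/rhodamine plotted against the cube root of rhodamine brightness.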